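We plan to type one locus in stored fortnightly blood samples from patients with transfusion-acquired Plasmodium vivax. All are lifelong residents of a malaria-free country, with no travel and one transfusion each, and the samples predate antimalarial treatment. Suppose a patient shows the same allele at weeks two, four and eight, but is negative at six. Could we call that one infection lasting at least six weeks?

A fresh bite delivering the same allele is the obvious objection, but these patients have no exposure to infected mosquitoes.

Your record does resemble those in which persistence can't be told from departure and return. In mosquito-acquired vivax, single-locus relapse models tend to divide such runs, understating both duration and time to relapse. That ambiguity requires a reservoir from which the same genotype can re-enter the blood. Dormant liver stages arise only from sporozoites, however, and a transfusion transmits blood stages, so your patients cannot relapse.

Yes, read it in the ordinary way. The week-six sample missed parasites that were still present, and you can report one continuous infection spanning at least six weeks.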